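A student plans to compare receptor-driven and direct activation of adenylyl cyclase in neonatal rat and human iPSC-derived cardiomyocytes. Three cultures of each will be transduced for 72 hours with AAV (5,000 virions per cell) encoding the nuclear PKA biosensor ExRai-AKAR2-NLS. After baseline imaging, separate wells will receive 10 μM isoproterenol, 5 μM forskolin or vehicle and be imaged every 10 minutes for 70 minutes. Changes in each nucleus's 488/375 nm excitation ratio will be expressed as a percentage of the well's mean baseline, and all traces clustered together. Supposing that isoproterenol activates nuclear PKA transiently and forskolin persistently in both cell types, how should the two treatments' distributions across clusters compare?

What does this ratio actually respond to? Phosphorylation of the sensor shifts its excitation towards 488 nm and away from the violet, so I am reading the balance of PKA and phosphatase activity in each nucleus.

I wonder whether uneven AAV expression could sort the nuclei by sensor abundance. Doubling the sensor doubles both signals, so abundance cancels in the ratio, and dividing by the well's mean baseline only rescales the traces. Some dependence could remain, because background matters more in dim nuclei and abundant sensor could load the kinase or phosphatases. To change the answer, though, this would have to outweigh the difference between a decaying and a sustained response. With a sensor of large dynamic range, I expect mostly modest amplitude differences. Both treatments also draw on the same spread of expression, so abundance should not separate them. Plotting cluster membership against baseline brightness would check this.

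If PKA did not respond at all, what would I see? Bleaching or changing autofluorescence at 375 nm could produce drift, which the algorithm might divide into clusters. But eight or so exposures should cause little bleaching, and vehicle wells would show the same drift. I could also miss a transient that ended within ten minutes, although nuclear PKA responses generally develop and decay over minutes to tens of minutes, so I am more likely to blunt the peak than lose it.

I therefore expect clearly different distributions in both cell types. Isoproterenol nuclei should be enriched in clusters that peak early and decline, forskolin nuclei in clusters that rise and stay high, and vehicle nuclei in flat clusters. Some overlap is natural, especially among weak responders, and each shape may split by amplitude. The student should compare cluster proportions per culture, keeping rat and human cells separate.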